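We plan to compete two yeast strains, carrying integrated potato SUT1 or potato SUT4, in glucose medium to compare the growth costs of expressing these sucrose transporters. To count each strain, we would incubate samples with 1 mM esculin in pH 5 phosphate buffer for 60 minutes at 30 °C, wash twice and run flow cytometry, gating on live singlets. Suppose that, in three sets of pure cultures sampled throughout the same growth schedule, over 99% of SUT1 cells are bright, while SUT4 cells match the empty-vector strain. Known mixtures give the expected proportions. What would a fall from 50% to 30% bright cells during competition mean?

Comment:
We are counting a transport activity as a stand-in for a genotype, so we should ask whether SUT1 cells could turn dark while remaining in the culture. Esculin uptake depends on the transporter reaching the membrane and on the proton gradient, and both could change as glucose runs down. But our pure cultures were sampled throughout the same schedule, and over 99% stayed bright in all three sets. With integrated constructs as well, silencing, construct loss or growth phase is a poor explanation for a twenty-point drop.

Could mixing the strains distort the stain? Esculin might leak from bright cells and enter their neighbours, or one strain might be lost preferentially during washing. Our SUT4 cells take up no more than the empty-vector strain, and known mixtures return the expected proportions, which tests those steps directly. Gating on live singlets also keeps dead cells and mixed clumps out of the count. The darkness of SUT4 cells tells us little about how much protein they make, but it serves perfectly well for identifying them.

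We might also wonder whether the assay or the transported substrate creates the selection. Esculin only touches withdrawn samples, so it cannot influence the competition. The medium supplies glucose, leaving no sucrose for SUT1 to exploit or for invertase to turn into a shared resource. Both strains experience the same medium, and nothing suggests that sharing it would switch off uptake in a way the pure cultures missed.

We would therefore read the fall, with good confidence, as a real decline of the SUT1 strain relative to the SUT4 strain. Their ratio has moved from 1 to 3/7, about 0.43, a natural-log change of −0.85, which we can divide by the generations elapsed to get the selection coefficient. It means that the SUT1 construct carries the greater growth cost under these conditions, without implying that SUT4 is cost-free. We can run the competition and count it as planned.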